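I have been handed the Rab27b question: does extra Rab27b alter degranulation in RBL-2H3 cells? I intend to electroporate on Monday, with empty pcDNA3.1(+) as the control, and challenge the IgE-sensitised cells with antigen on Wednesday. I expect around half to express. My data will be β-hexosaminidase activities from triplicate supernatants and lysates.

What would I conclude from two equal bars? Very little, as each well pools expressing and non-expressing cells, and real effects can go unseen in such cultures. A day in G418 would bring me to roughly nine expressing cells in ten. That turns a faint Munc13-4 effect into a strong one, although it tells me nothing yet about Rab27b.

Before Monday, I need to check both maps for the mammalian neomycin-resistance cassette. I cannot predict survivor yield, so I will grow at least double my normal number of cells.

On Tuesday, 24 hours after the pulse, I will add G418 to 0.6 mg/ml. The empty-vector dish gets it too, or I would be confusing drug exposure with Rab27b expression.

Selection probably helps by clearing out untransfected cells. It might also leave more protein in each survivor, so I won't rescale my answer by purity.

On Wednesday, at 48 hours, I will match viable cell numbers, include wells without antigen and compare the two selected populations.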